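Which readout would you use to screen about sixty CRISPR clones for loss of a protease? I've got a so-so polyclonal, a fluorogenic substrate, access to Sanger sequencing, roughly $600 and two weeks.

I'd use Sanger sequencing, since a mediocre antibody can make weak expressers look null and other proteases may cleave your substrate.

1. Duplicate the plate, make crude lysates and amplify 500 to 700 bp around the cut, including parental cells.
2. Sequence one direction, starting about 200 bp from the cut. At $5 to $7 each, expect $300 to $420 plus PCR and cleanup.
3. Analyse the traces with ICE or TIDE, keeping clones with only frameshifts and no wild type.
4. In week two, confirm the best six by activity and western, and keep three. Apparent homozygotes can hide a large deletion.

If a selective inhibitor removes nearly all the parental lysate's signal, screen by activity first, normalised to protein, and save money by sequencing only the lowest dozen.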